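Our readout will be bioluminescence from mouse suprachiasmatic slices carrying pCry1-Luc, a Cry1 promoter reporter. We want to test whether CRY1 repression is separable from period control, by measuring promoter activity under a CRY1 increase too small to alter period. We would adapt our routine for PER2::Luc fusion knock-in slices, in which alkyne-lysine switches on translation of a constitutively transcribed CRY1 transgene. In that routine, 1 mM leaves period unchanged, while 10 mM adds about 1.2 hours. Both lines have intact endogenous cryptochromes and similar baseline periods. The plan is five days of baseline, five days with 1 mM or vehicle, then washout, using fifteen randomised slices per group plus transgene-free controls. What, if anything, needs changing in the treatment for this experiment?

The whole experiment rests on 1 mM raising CRY1 without moving the period, so let's see what supports that. Fifteen randomised slices per group, each with its own baseline, should give a reasonably tight period estimate. Vehicle covers the medium change and signal rundown, transgene-free slices cover effects of alkyne-lysine itself, and washout tests reversibility. The transgene is constitutively transcribed, so CRY1 shouldn't shut off its own extra supply. I'm comfortable with all of that.

What's left is that the dose was established in a different line. If both reporters were passive, I'd carry it over. But pCry1-Luc is an added promoter readout in a clock with native PER2, whereas the knock-in replaces PER2 with a luciferase fusion. And PER2 is CRY1's direct binding partner, with each affecting the other's stability and nuclear entry. So your calibration was made in a clock with an altered version of a protein that helps determine what extra CRY1 does.

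Do the similar baseline periods settle that? They tell us that the two clocks run at about the same speed undisturbed, but not that they respond equally to a push. A difference in PER2 abundance or turnover could be compensated at baseline and still change how much added CRY1 the loop tolerates. Intact endogenous cryptochromes don't settle it either, since the difference lies in their partner. And you know from 10 mM that this transgene can lengthen period, so the threshold could plausibly fall below 1 mM with native PER2.

If it did, you'd see it in the recordings, but only after spending thirty slices plus controls. Lower promoter activity alongside a longer period would then say nothing about whether the two are separable. That makes a small calibration worth its cost.

So I'd hold off on fixing the dose at 1 mM. First titrate in transgene-carrying pCry1-Luc slices, say with vehicle, 0.1, 0.3 and 1 mM, plus 10 mM to confirm that the switch works. Define beforehand how small a period shift counts as unchanged, then run your planned design at the highest dose that stays within that margin.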